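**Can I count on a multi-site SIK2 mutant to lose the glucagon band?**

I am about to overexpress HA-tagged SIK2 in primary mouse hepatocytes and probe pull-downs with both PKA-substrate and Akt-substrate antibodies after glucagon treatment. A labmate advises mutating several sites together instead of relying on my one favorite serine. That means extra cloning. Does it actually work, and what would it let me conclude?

**Best answer**

Yes. In your system, mutating three or four sites together removes the glucagon-induced signal. Each antibody detects several SIK2 sites, and the signal survives single substitutions, so your favorite serine could be phosphorylated even though its mutant still gives a band.

Keep that serine, and identify the other responsive sites, for example by mass spectrometry of treated and untreated SIK2. Include partial motif matches. Build the combinations and blot them beside wild type and the singles, with and without glucagon. For each antibody, divide phospho-signal by HA signal and compare the stimulated-minus-basal differences. A difference at background means that you have found a set that accounts for the induced band on overexpressed SIK2.

To say that a site responds on native SIK2, confirm it there with a site-specific antibody validated against its alanine mutant. Ser587, for instance, rises with glucagon on the overexpressed protein but not consistently on the endogenous one.

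Do the extra cloning, and include triple and quadruple mutants in your first full blot.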